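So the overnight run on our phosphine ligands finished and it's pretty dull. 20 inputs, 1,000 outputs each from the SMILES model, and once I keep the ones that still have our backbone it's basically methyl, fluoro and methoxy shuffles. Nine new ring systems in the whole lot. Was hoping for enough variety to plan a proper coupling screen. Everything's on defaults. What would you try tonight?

I'd spend tonight on input SMILES written backbone first and somewhat hotter sampling, with a less conservative checkpoint if you have one. Defaults tend to favour small edits. These models are also usually trained on drug-like molecules, with few phosphines, so there may be a limit to what settings can do.

1. Check last night's rejects first. If they contain plenty of new rings, the model is exploring but losing your backbone, and more heat will make that worse, so concentrate on steps 2 and 5. Also check that your backbone query isn't excluding fused or heteroaryl variants you'd accept.

2. Randomise each ligand's SMILES and keep a string that opens with the backbone and completes it soonest. Models trained on randomised, aligned pairs seem to copy the start and edit later parts, so this should steer changes to the surrounding rings. If possible, force those opening tokens as a prefix, without freezing groups you want varied. Make sure the loader doesn't canonicalise them. If the model was trained only on canonical strings, keep canonical inputs.

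3. Run a short pilot on three ligands, comparing canonical, random and backbone-first strings. Use multinomial sampling at temperatures of 1.0, 1.2 and 1.5, since beam search tends to return near duplicates. Include a medium similarity or scaffold changing checkpoint if available. Launch whichever gives the most distinct new ring systems with the backbone intact, at 5,000 outputs each if time allows.

4. Add five to ten deliberately different inputs, such as versions bearing bulky alkyl, cage or heteroaryl groups on phosphorus, because outputs stay near their starting points.

5. Run a plain enumeration alongside, holding the backbone fixed and using purchasable chlorophosphines, secondary phosphines and aryl bromides. That gives you makeable variety by morning even if the model disappoints. A scaffold decoration model is another option if it handles phosphorus.

Tomorrow, remove phosphine oxides and unwanted extra donor groups, then choose about 24 ligands spread across steric bulk and donor strength, using Kraken descriptors where available. Include a couple of proven ligands for your coupling. Keep a few of the dull ones too, since an ortho methyl or methoxy can change catalysis more than a remote new ring.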